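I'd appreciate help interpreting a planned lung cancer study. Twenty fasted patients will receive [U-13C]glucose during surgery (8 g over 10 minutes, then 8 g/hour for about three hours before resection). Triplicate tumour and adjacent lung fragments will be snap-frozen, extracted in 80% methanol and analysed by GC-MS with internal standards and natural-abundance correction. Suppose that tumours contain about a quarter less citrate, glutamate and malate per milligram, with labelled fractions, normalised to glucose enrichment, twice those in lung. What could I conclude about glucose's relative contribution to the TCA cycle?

The smaller pools deserve a look first, because a small pool labels faster at the same influx. Even at the earliest stage of labelling, though, a pool three quarters the size gains only a 1.33-fold advantage, and this shrinks as labelling approaches steady state over your three hours. It cannot produce a doubling. Indeed, your tumours would contain about 1.5 times as much labelled metabolite per milligram (0.75 × 2).

The tracer also does more than label tissue glucose. Roughly 32 g will raise glucose and insulin somewhat, suppress fatty acid release and label circulating lactate. Both tissues share those systemic conditions, so the pairing remains fair, but tumours may take up more of that lactate. This route could be substantial, and normalising to glucose enrichment doesn't remove it. The carbon still came from glucose, although some of the glycolysis may have happened elsewhere.

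Then there is handling. Freezing and cold methanol quench metabolism, and losses during extraction or derivatisation affect labelled and unlabelled molecules almost equally, leaving the fractions intact. Warm ischaemia between vessel ligation and freezing matters more, because it can shift pool sizes. However, both tissues lose their tracer supply at about the same time, and a matched delay is unlikely to create a consistent doubling across three metabolites, including the large glutamate pool. Freeze them together and record the interval.

You could conclude that, under these infusion conditions, glucose-derived carbon supplies a larger share of the TCA-associated pools in tumour than in adjacent lung, about twice as much as measured. That doesn't establish twice the absolute oxidation rate, or that glucose is the main fuel. Higher M+2 citrate, glutamate and malate would support entry through pyruvate dehydrogenase, while comparing plasma and tissue lactate labelling with tissue 3-phosphoglycerate would help show whether some arrives as lactate.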